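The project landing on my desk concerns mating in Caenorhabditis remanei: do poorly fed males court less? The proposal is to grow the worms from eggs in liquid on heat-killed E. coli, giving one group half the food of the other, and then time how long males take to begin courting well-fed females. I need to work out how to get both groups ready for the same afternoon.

My first instinct is to allow the half-fed group extra time, but that assumes they will merely grow slowly. In C. elegans in liquid, halving a sufficient supply of heat-killed E. coli can cause dauer arrest, while live bacteria can be diluted many times further. That rests on what is seen in routine rearing, without a documented concentration series. I'll treat the margin in C. remanei as unknown and won't count on any surplus. Arrested larvae would give me no courtship to time.

I need a proven full ration first, and the C. elegans recipe is my starting point. The pellet is frozen, thawed, heated for 1 hour at 80°C, and brought to 9 × 10^9 cells/mL in S medium. I'll use 12-well plates with 1.55 mL per well, shake them at 135 rpm and 20°C, and replace the food every 3 days.

Since I'm establishing that ration anyway, I'll test the half ration beside it, with 25–50 synchronized eggs in each of three wells per level. I'll tally adults over days 3–5, before any offspring mature, and use survival in 1% SDS to check the remainder for dauers.

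If even full food gives no adults, I'll try increasing it, or try growing larvae on live bacteria and watch for carryover when I move the adults onto killed food. If half food gives adults, that batch is usable for a later study of larval diet.

The present question can be answered with males restricted after they mature, when dauer is no longer possible. That also puts both groups on the same schedule. I'll raise one cohort on the proven ration, check maturity by eye rather than borrow the 72 hours used for C. elegans, then wash the adult males and divide them between full and half food ahead of the mating trials.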